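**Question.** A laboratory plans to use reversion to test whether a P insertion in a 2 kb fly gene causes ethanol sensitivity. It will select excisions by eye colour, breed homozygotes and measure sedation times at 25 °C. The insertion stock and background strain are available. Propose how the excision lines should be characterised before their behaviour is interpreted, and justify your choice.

**Model answer.** The test depends on undoing one change without introducing another, yet the undoing involves chromosome breakage. Cellular repair probably can make errors beyond the point of rejoining, so restoration at that point does not establish restoration of the gene.

Here, a line with no P remnant may carry an indel of only a few bases 1–2 kb away, at an unknown frequency. A short read would score it as precise. If it remained sensitive, the phenotype would be wrongly assigned to an unrelated mutation.

The laboratory should therefore sequence overlapping amplicons across the complete transcript and promoter, reaching at least 2 kb each side, or roughly 5 kb altogether. Normal-sized products must be included. Both original strains should be sequenced alongside to exclude polymorphisms, and new changes confirmed by independent PCR. Only lines with a restored site and parental sequence throughout should count as precise excisions.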